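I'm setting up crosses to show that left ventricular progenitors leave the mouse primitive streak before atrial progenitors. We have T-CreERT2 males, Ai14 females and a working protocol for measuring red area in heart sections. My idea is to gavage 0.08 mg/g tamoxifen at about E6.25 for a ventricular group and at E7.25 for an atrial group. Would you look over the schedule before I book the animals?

Your first dose will probably label atria about three times more completely than ventricles. Activity persists for at least 24 hours, and T-driven Cre is more abundant when atrial progenitors leave, which is the likely explanation. Advancing the dose to E5 gives sparse label with no assurance of sparing atria.

Build the argument around which chamber stops being labelled first.

1. Restrict mating to two hours, call that E0, and check morphological stages in parallel litters.
2. Keep your early dose as a reference. Add separate groups at E7, E7 plus 7 hours and E7 plus 11 hours.
3. Collect at E12.5 and divide red myocardial area by total myocardial area for each chamber.
4. Compare chambers within individual hearts. Ventricles going dark while atria remain red shows that ventricular progenitors left earlier. Expect this near E7 plus 7 hours, although your colony may differ.

For direct ventricular marking, induce Foxa2-CreERT2 at E6 plus 21 hours. It spares atria, but expect only about a tenth of the ventricular muscle to be labelled, some blank hearts, and label in outflow tract, endoderm and axial mesoderm.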